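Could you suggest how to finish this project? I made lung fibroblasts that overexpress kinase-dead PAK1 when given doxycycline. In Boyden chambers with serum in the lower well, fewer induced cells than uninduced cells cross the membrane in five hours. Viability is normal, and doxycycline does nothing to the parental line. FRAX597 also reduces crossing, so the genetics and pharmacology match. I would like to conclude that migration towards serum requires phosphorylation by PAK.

Find out whether the defect is still there when PI3K is also inhibited. Your mutant and your drug both supply PAK that binds partners but cannot phosphorylate them. In fibroblasts, such PAK seems to collect as a scaffold and overactivate PI3K, so the two could match through a shared gain of function.

1. Set up uninduced and induced cells, each with vehicle or 10 µM LY294002 added an hour before the assay. Build the same four groups around FRAX597. Test each with serum below only and with equal serum on both sides.
2. Before that run, examine sister cultures at matching doses and times, because this effect is not seen consistently across labs. Blot for phospho-AKT and total AKT, measure cell area, and count cortactin rings in 100 or more cells per replicate. Go ahead even if phospho-AKT declines, as happens in certain cancer lines, since a blot can miss local PIP3.
3. For each group, subtract crossing in uniform serum from crossing in the gradient. The evidence for rescue concerns persistence in one fibroblast system, so film cells too if you can. Divide net displacement by path length over equal periods, make the same subtraction, and examine speed and alignment separately.
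4. Check that LY294002 alone leaves a gradient response. If crossing itself needs PI3K, this test cannot answer your question. Otherwise, compare the cost of blocking PAK with and without LY294002.
5. Verify that the combination suppresses any changes from step 2 and that phosphorylation of a PAK substrate stays low. Retune the doses if necessary.
6. If practical, knock down PAK1 and PAK2 in uninduced cells, with and without FRAX597. If inactive protein is responsible, knockdown should spare migration and weaken the drug's effect.

Recovery would show that cells can migrate without PAK catalysis under PI3K inhibition, and partial recovery would suggest a partial PI3K contribution. Remember that LY294002 has other targets. If co-treated cells still lag behind those given LY294002 alone despite verified suppression, your conclusion gains support, though not proof.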